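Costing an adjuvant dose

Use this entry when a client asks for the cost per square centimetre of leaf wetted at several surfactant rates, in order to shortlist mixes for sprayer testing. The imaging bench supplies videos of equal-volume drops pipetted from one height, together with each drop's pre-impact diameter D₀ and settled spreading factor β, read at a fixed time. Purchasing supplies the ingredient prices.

1. Recover each footprint as A = π(βD₀)²/4, using that drop's own imaged D₀. Bubbles can inflate D₀, particularly at high surfactant rates, so substituting a nominal diameter can make good spreaders look expensive.
2. Divide the cost of one drop's liquid by mean A, because β can fall while coverage grows.
3. Normalise, if required, by (6V/π)^(1/3), since the liquid volume V excludes air.
4. Inspect the videos and recalculate with bubble-free drops. Evidence for this effect is limited, and bursting bubbles can enlarge footprints.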